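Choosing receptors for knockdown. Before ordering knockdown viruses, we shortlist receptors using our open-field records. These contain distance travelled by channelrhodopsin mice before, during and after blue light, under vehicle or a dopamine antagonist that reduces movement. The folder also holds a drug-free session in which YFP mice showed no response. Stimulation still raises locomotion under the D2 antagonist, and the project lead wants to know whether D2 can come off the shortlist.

Dropping D2 now could discard the receptor that matters. Drugged mice may respond to light itself even when undrugged mice do not.

1. Run both groups under antagonist and vehicle with identical light, because drug-free controls cannot measure that response.
2. Subtract baseline from light-on distance per minute, since low baselines inflate percentages.
3. Within each treatment, subtract the YFP mean change from the channelrhodopsin mean change to isolate the opsin's contribution.
4. Accept survival only if that difference's confidence interval under antagonist lies above zero. Compare it with vehicle before dropping D2, because a surviving effect may still be weakened.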